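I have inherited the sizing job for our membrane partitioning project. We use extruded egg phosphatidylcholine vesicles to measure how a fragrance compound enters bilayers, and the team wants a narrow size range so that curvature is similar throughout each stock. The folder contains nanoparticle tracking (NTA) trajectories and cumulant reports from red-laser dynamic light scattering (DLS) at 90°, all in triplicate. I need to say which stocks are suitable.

I first need a defensible NTA width. Turning each track into a diameter usually broadens the distribution, while imposing a lognormal tends to narrow it. I will use iterative maximum likelihood, starting flat and stopping once chi-squared between observed and predicted mean squared displacement histograms changes by under 1%.

Should I then weight by thin-shell scattering to mimic DLS? No, and this choice matters most. With our optics, that weight peaks around 225 nm and disappears around 350 nm, probably trimming both tails. I would expect a relative variance some 40% beneath the polydispersity index (PDI) and no real improvement in the means. I could approve a broad stock by mistake.

So I will keep the number fractions, pᵢ = Nᵢ/ΣNᵢ, at diameters dᵢ. I will check m = Σpᵢdᵢ against the cumulant diameter, expecting it to be up to about 20% smaller, and RV = Σpᵢ(dᵢ − m)²/m² against PDI, expecting agreement within roughly 0.05.

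I will choose stocks where both widths stay low across replicates. This agreement is only empirical, so large discrepancies will send me to bead standards and an aggregate check.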